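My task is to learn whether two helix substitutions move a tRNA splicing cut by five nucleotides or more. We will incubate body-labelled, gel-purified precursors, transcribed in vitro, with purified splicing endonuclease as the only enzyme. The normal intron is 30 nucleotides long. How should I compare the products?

Truncated transcripts might pass for cleavage products, but gel purification deals with those.

Running a gel would mean treating mobility as length, which fails when molecules keep different shapes or carry different modifications. That is probably why substituted intron circles can lag in urea, and why circles can form doublets, despite identical junctions. With circles, I couldn't suggest a moved cut without sequences.

But closing a circle takes a ligase, and modifying bases takes other enzymes, and my tubes will contain neither. The products will be short, unmodified linear strands, which denaturing gels size well. I will heat them in formamide, run wild type and mutant side by side on a warm 12% sequencing gel with 8 M urea, and read intron and exon lengths against an RNA ladder.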